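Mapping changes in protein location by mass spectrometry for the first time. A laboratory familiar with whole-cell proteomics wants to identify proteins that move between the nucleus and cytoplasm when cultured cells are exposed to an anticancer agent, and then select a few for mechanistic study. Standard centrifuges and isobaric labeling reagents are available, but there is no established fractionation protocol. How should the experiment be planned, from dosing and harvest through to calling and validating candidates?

I would compare nuclear, cytoplasmic and whole-cell samples from vehicle and treated cells, since the whole-cell measurement separates movement from abundance changes. Three biological replicates fit one 18-plex, although four or more improve power.

First, pilot doses around the IC50 at 1, 4 and 8 hours. Choose the earliest point with target engagement but no PARP cleavage, because apoptosis makes nuclei leaky.

Start with 5 to 10 million fresh cells. Lyse for about three minutes on ice in isotonic buffer with 0.1% NP-40 and protease and phosphatase inhibitors. Spin at 500 g for five minutes, keep the supernatant, wash the nuclei, and sonicate them in SDS. Optimize until lamin B1, tubulin and a soluble nuclear protein separate reproducibly. If nuclei leak, try digitonin, accepting more organelle carryover.

Digest 25 to 50 µg per sample using SP3, label, fractionate at high pH, and use MS3 if available to limit ratio compression. Record fraction yields.

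Test changes in log nuclear-to-cytoplasmic ratio with limma, starting at 5% FDR and a 1.5-fold shift. Favor proteins with multiple peptides, reciprocal changes and stable totals, remembering that the larger pool may barely change. If many soluble nuclear proteins exit together, suspect nonspecific release, even if lamins and histones stay put. Leptomycin B makes a useful pilot positive control.

Validate five to ten by immunofluorescence with knockdown-verified antibodies or endogenous tagging. For those leaving the nucleus, also image a similarly sized nuclear paralog or other soluble nuclear protein, and favor candidates that move without it. Repeat this for every treatment, since release can be selective under one and nonspecific under another. For the best two or three, test whether localization mutants alter drug sensitivity.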